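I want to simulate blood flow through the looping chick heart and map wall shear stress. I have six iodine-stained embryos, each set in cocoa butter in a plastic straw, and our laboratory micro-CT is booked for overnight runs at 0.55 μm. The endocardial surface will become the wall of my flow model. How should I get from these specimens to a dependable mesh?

Wrap each straw in a few snug layers of reflective Mylar before scanning, covering the embryo. Hours beside the source bring radiant heat that can blur and deform the single-cell endocardium, and drift correction cannot restore a deformed wall. Mylar reflects that heat while passing most X-rays. The evidence is qualitative, so check with a spare embryo, scanned wrapped first and then bare. For the mesh, start with simple intensity thresholding, because cocoa butter, although crystalline, gives a smooth background even at this voxel size.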